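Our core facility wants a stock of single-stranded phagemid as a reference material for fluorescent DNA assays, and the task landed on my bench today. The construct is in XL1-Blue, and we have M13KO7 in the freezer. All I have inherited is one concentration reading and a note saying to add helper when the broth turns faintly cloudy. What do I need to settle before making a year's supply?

I should test infection density and dilution in small cultures before scaling up. In DH12S with M13KO7, yield scales with the cells infected at the start. Faintly cloudy cultures, around OD600 0.05–0.1, give several times less than those infected near 0.6, extra helper does not compensate, and later dilution can wipe out production. However, that evidence is narrow, other labs' findings vary, and some strains tolerate dilution well, so XL1-Blue needs its own check.

I will infect duplicate cultures at 0.05, 0.1 and 0.6, giving each 3 × OD600 × 8 × 10⁸ pfu per mL to hold the helper-to-cell ratio constant. After 30 stationary minutes and 90 shaken minutes, I will dilute part of each tenfold. Everything then grows overnight with 75 µg/mL kanamycin.

Next morning I will digest the particles from 1 mL in 50 µL of TE with 0.1% SDS and 100 µg of proteinase K for an hour at 42 °C. Whichever condition gives the strongest phagemid band on 0.7% agarose becomes my production recipe.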